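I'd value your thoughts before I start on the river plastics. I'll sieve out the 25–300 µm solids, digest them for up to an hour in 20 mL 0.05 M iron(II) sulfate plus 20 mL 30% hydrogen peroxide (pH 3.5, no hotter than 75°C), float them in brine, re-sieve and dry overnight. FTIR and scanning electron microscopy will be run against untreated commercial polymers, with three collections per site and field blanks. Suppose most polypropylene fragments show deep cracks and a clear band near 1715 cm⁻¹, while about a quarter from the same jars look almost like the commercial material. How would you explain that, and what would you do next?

A band near 1715 cm⁻¹ indicates ketone and carboxylic acid groups, and together with deep cracks it is typical of oxidised, embrittled polypropylene. The question is whether that happened in the environment or during cleaning, since the commercial references skip the digestion.

Fenton reagent does generate radicals that can attack polypropylene. To explain this result, however, it would have to oxidise the polymer heavily and crack it deeply within an hour at no more than 75°C. The radicals are short-lived and formed in water, which barely penetrates polypropylene, so little change is expected under these conditions. The nearly pristine quarter went through the same treatment, which also argues against general processing damage. Those pieces may be better stabilised, and already brittle ones may break further during handling, but that is unlikely to create the whole contrast.

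Leftover organic matter could also add carbonyl absorption. It would usually bring amide bands near 1650 and 1540 cm⁻¹ or an ester band near 1740 cm⁻¹, and it would not explain cracks running into the polymer. After digestion it is probably a minor contributor.

The best explanation is a mixture of weathering histories. Most fragments have undergone substantial photo-oxidation, on land or in the water, while the remainder are recent inputs, better stabilised, shielded by burial, or freshly exposed interiors of larger pieces. Their appearance therefore cannot be converted directly into age.

Next, measure a carbonyl index for each particle against a stable polypropylene band, such as that near 1460 cm⁻¹, before coating for microscopy, and pair it with crack severity on the same particle. Compare the distributions across sites, sizes and colours, and check that the pristine-looking pieces do not match anything in the field blanks. Passing new and UV-aged polypropylene through the cleaning once would cheaply document its contribution, which should be small.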